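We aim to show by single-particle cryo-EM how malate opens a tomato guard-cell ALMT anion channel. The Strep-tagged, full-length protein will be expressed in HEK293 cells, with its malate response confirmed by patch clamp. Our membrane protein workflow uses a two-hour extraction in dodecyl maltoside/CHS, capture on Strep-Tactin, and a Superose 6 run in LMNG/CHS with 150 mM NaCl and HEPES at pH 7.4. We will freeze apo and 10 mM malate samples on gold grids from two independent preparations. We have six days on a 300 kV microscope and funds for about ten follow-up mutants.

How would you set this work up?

Your main risk is getting two good maps of the same nonconducting channel. Patch clamp will establish that malate works in a membrane under voltage, but that does not guarantee opening in a micelle. Losing the voltage may be tolerable, since guard-cell ALMTs of the rapid type activate on depolarization, and your recordings will indicate how this one behaves near zero. Ten millimolar malate is a reasonable dose and reaches both faces of a solubilized protein, so I would not increase it.

I am more concerned about what comes through purification with the channel. A short, mild extraction followed by LMNG/CHS is good at preserving bound lipids. If this ALMT has lateral openings between its membrane helices, lipid tails or CHS could lodge in the pore and hold it in one state. Malate added afterward might be unable to displace them without a driving force for anion flow. I cannot say this will happen, but a clean Superose peak would not reveal it, and two identical preparations would reproduce it faithfully. You could then mistake a plugged pore for evidence that malate changes nothing.

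Switching wholesale to harsher detergent could damage the dimer or discard a lipid that really participates in gating. Nanodiscs are no sure cure either, because they supply more lipid and still have no voltage.

Keep the workflow, but give half of the first preparation an overnight extraction and extended detergent washes without CHS, carrying it forward if it remains monodisperse. Spend the first two microscope days comparing the two halves with malate, looking at pore width and elongated density in the conduction path. Use the remaining four for apo and malate samples from both preparations under whichever treatment gives an intact, clearer pore. The ten mutants can then test the malate contacts, gate residues and any lipid contacts by patch clamp.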